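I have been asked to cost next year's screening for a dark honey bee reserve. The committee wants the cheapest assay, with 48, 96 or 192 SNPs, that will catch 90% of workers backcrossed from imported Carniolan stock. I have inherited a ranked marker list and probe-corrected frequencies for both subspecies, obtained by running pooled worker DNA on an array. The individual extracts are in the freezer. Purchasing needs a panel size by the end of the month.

The price depends on marker number, which depends on simulated power, which depends on how different these bees really are. That last link worries me. Pool measurements add noise and may report rare shared alleles as missing, so the subspecies can look further apart than they are. If I simulate from this spreadsheet, 48 markers might pass on screen and fail in the apiary. Probe correction doesn't rule that out, and testing on more pools would repeat the error.

So my first expense is individual genotyping of the bees from a few pools, ideally ones that weren't used to calibrate probes. I'll compute Fst from both versions against the same reference, array-wide and for each candidate panel. I can't borrow an inflation figure, since little evidence exists and our extracts may have degraded.

Those genotypes will also show the real frequencies of alleles that read as absent. That gives me ε, provisionally 0.025. I'll change every 0 to ε and every 1 to 1 − ε.

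Then I need to close the distance a little. For each frequency f, I'll generate values from Beta(kf, k(1 − f)), with k = 200, and take the first one nearer than f to the other subspecies. Both were pooled, so both get this treatment. Symmetric jitter would merely pile on more noise.

For each panel size, I'll verify that Fst between the simulated parents has gone down by at least that panel's measured inflation, turning k down if it hasn't. Only then will I simulate backcrosses and count detections. The ranking also flatters its source populations, so I need another run with bee populations that didn't contribute to it.

I'll quote the smallest panel that still reaches 90%. My note to the committee will explain that the inputs were made pessimistic on purpose, and that this safeguard has only been assessed with simulated crosses.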